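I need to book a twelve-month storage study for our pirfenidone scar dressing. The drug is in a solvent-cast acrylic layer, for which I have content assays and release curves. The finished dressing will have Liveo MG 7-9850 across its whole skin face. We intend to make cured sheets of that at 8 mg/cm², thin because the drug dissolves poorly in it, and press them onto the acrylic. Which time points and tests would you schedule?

Change the assembly before filling the chamber, or you may spend a year testing an unusable dressing. Precured silicone bonds poorly to acrylic and can remain on the skin. Applied as a liquid, it probably wets and anchors before setting.

Dry a uniform matrix to under 1% residual solvent, starting with one hour at 80 °C. Cool it and secure it flat. Mix the silicone 1:1, degas, and knife-coat it onto the matrix within 30 minutes. Aim for 15–20 mg/cm², checked as coated minus uncoated disc mass divided by area. Cure at 80 °C for 20 minutes, then add a low-density polyethylene liner.

Your 8 mg/cm² risks incomplete cure, and even 10 is borderline. Thickening from 10 to 20 should barely affect pirfenidone release, although the evidence is thin, so compare both yourself. Peel samples from a test surface, and revisit drying, thickness and cure if anything transfers.

Then store packaged dressings at 25 °C. Test content, degradation products, release and peel residue at 0, 3, 6, 9 and 12 months.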